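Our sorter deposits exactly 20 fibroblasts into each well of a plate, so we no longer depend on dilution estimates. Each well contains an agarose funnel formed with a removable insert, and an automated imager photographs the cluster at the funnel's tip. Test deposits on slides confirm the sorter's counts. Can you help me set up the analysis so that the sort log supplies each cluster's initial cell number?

The log records cells entering the funnel, while the cluster contains only those that finish the descent. Removing an insert, even a polished or coated one, can roughen nonadhesive agarose enough to trap a tenth to half of them, mostly for days. Treat 20 as a maximum. That loss range is uncertain, so program the imager to scan from rim to tip in several wells per casting batch at your starting time. Subtract cells outside the cluster from the logged count. Use the log alone only once those scans show essentially no stragglers.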